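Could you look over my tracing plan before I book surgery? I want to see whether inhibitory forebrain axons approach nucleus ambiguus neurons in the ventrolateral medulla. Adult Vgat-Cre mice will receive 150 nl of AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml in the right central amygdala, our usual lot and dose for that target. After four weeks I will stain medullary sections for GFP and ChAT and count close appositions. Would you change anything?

I would keep your plan. Seeing AAV, the ambiguus and a four-week wait together made me check where the pipette goes. When virus is deposited in the ventrolateral medulla itself, sudden toxicity has been reported two to three weeks afterward, and reporter stocks are diluted to around 1–2 × 10¹² vg/ml for that reason. Your injection is in the amygdala. The medulla is simply where you will view the labeled axons, so that dose reduction does not carry over.

Inject your customary 150 nl, which contains 7.5 × 10⁸ vg, let it settle before withdrawing, and provide normal postoperative care. Perfuse at four weeks as scheduled. Section the forebrain first to confirm that expression is centered in the central amygdala, and include a Cre-negative animal to check for leak.

Then stain the medulla and collect confocal stacks at matched levels. Count GFP-positive swellings against ChAT-positive cells in single optical planes. Report them as appositions, since proximity alone does not establish a synapse.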